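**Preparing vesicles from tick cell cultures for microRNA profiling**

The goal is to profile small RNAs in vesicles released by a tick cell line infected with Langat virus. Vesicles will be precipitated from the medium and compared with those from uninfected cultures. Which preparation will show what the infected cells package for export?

**Risk.** Virion RNA in the pellet can masquerade as cargo, and a negative plaque assay does not exclude it. In human A549 medium, at least one West Nile strain leaves RNA traces after heat alone, but none detectable by endpoint RT-PCR after heat with RNase A. Host RNA is retained to an unmeasured extent. Langat RNA is reported to travel inside vesicles, where it might escape digestion, so test before committing samples.

**Test.** Halve a clarified infected harvest and add 1 U/mL RNase A to each tube. Keep one at 56°C for 30 minutes and the other, still infectious, at 37°C. Spin and precipitate both identically with ExoQuick-TC. Spike in a reference RNA at lysis, then quantify Langat RNA and three tick vesicle microRNAs against it by RT-qPCR. Maintain containment until plaque testing confirms inactivation.

**Action.** If viral RNA is confined to the unheated tube and the microRNAs are comparable, treat infected and uninfected media alike, screening every pellet. If it persists, or the microRNAs fall heavily or inconsistently, try a density gradient or antibody capture.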